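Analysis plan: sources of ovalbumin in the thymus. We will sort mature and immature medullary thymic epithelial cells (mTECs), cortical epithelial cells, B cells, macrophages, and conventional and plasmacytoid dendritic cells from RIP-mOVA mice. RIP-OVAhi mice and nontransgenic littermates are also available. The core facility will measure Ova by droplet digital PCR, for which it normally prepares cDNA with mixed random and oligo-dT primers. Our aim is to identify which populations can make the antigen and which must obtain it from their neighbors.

The primary outcome will be sense Ova copies in each population. Droplet counting is precise, but the facility's cDNA can derive from either RNA strand, and both give identical positive droplets. Ordinary qPCR detects Ova in multiple RIP-mOVA antigen-presenting subsets, including dendritic cells, while RIP-OVAhi signal is confined to mature mTECs. If antisense RNA contributes, digital PCR could likewise misclassify entire populations as producers. Neither the promoter nor tolerance experiments in chimeras can settle this.

1. We will survey every population in both lines against matching nontransgenic cells, presuming none negative and reserving RNA before making cDNA.
2. We will normalize Ova and an epithelial marker to a reference gene, then express each relative to mature mTECs. Ova far in excess of the marker will argue against carryover. Clean no-RT wells will address only DNA contamination.
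3. We will divide the reserved RNA equally among three reverse transcriptions. The Ova reverse primer will copy sense RNA, the forward primer will copy antisense RNA, and enzyme without primer will measure self-priming. Substantial self-priming will prompt a switch to tagged primers.
4. We will subtract the no-primer background from the Poisson-corrected counts to obtain sense copies (S) and antisense copies (A). We will report S per unit input and S/(S+A), omitting the fraction when neither strand exceeds background.
5. We will check the assignments by in situ hybridization for sense RNA alongside cell markers.
6. We will claim acquisition only for populations that lack sense transcript yet stimulate OVA-specific T cells without added peptide. RIP-OVAhi will provide a cleaner comparison, although its antigen is secreted.

The antisense explanation is unconfirmed for these populations, and dendritic cells may truly express the transgene. We will validate the assay on known RNA of each orientation before interpreting it.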